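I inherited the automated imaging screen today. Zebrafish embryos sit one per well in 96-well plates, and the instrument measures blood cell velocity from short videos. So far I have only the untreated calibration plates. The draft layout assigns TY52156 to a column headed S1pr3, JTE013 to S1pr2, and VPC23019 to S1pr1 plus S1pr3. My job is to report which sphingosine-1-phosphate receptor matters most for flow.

Where did those headings come from? They are the mammalian targets, and I am bathing zebrafish. Here I should expect 100 µM TY52156 to act on S1pr1, so I could credit the wrong receptor however precise the camera is. VPC23019 at 50 µM probably covers S1pr1, S1pr2, S1pr3a and S1pr5a. JTE013 at 50 µM does not rescue excess S1pr2, so a flat column would tell me little.

These expectations rest on sparse phenotypic evidence, which means I need a validation run first. I will inject separate batches of one-cell embryos with each of the four receptor mRNAs and titrate until I can score a consistent defect. Each batch will get each drug or vehicle from 5.5 to 24 hours after fertilization, including the pairings that supposedly do nothing. Then I will tabulate the fraction affected. A column earns a single receptor's name only if its drug rescues that batch and no other.

Could I simply dilute the drugs to recover their advertised selectivity? I cannot assume so, and any lower dose needs the same test. I will also check flow hits with CRISPR.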